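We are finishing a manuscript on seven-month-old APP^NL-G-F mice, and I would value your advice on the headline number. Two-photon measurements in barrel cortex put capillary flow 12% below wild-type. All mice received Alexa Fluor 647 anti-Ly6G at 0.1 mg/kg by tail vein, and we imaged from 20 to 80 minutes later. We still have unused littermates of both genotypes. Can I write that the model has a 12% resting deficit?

For now, call it the deficit after anti-Ly6G and a probable underestimate. Your dose leaves neutrophils in circulation but can increase flow in this model, most likely by loosening their grip on the endothelium. Wild-types have little stalling and gain little, so matching the injections does not remove the bias.

This finding has limited support and other laboratories' results vary, so test it in your littermates.

1. Measure baseline flow in both genotypes using plasma dye only.
2. Inject your antibody or vehicle, and revisit those vessels through the 80 minutes.
3. Calculate the fractional rises over your imaging window, net of vehicle drift, calling them a for the model and w for wild-types. Test the genotype-by-treatment interaction.
4. Estimate the untreated deficit as 1 − (1 − d)(1 + w)/(1 + a), with d = 0.12. If a were 0.10 and w were zero, your 12% would become 20%.
5. Propagate the errors, for example by bootstrapping mice, and check the estimate against the baseline deficit from step 1.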